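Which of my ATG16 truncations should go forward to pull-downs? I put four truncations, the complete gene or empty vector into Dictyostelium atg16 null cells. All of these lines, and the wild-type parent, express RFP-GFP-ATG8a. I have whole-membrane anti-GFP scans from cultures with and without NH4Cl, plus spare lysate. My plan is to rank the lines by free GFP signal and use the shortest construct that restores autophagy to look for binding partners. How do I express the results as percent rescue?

Your reporter has two fluorescent proteins in a row, and that affects which band belongs in the ranking. In Dictyostelium given NH4Cl, it can lose ATG8a while RFP and GFP remain connected. The autophagy-dependent product then runs near 54 kDa, and free GFP may be undetectable. Ranking at 27 kDa could make a complete rescue look the same as empty vector.

1. Use cultures that were treated alike. Two successive two-hour treatments with 100 mM NH4Cl slow lysosomal digestion enough for product to collect. Keep the untreated lanes as controls.

2. Work out the sizes from your plasmid, counting linkers, and examine everything from 20 to 100 kDa. Intact reporter should be around 70 kDa.

3. Probe spare lysate for RFP and, if possible, ATG8a. The 54 kDa product should carry both fluorophores but lack ATG8a. It should also be stronger in the parent than in the empty-vector line.

4. On the anti-GFP scans, subtract background and calculate F = 54 kDa signal / (54 kDa signal + 70 kDa signal). Include free GFP above and below the division line only if it is present and your controls show it depends on autophagy.

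5. Within each replicate, calculate percent rescue = 100 × (F of truncation − F of empty vector) / (F of complete gene − F of empty vector). The subtraction matters because cells without ATG16 can retain some cleavage.

6. Image the leading candidates and controls live after NH4Cl. Red-only puncta divided by red-only plus yellow puncta should recover along with F, although the size of the change may differ.

Take forward the shortest construct that repeatedly approaches the complete gene in both readouts. F is a suggested comparative index and gives no absolute rate. The evidence for this band pattern is limited to one construct and treatment, so do step 3 before choosing.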